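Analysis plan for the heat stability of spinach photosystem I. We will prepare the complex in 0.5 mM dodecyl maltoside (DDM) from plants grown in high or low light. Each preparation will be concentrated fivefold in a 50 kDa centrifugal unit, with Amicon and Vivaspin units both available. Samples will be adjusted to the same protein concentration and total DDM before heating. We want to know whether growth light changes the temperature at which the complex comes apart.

All preparations will go through 50 kDa polyethersulfone Vivaspins, once we have seen that these retain the complex, and detergent adjustments will rest on measurements. Treating the units as interchangeable could introduce a detergent difference between groups. Protein-free DDM at this concentration passes the Vivaspin freely but roughly triples in the cellulose Amicon, despite the shared cutoff.

We will first spin buffer fivefold at the working temperature and starting concentration. Feed and retentate will be assayed by proton NMR against 1 mM DSS, using the one-proton signal at 5.34 ppm, comparing integrals per proton and correcting for dilution.

Retention will be calculated as cf = (final − initial) / (4 × initial), and free DDM in matching runs estimated as initial × (1 + 4cf). Multiplying by retentate volume and adding bound detergent gives the amount present. We will confirm this once on a real preparation, since the complex and its accompanying lipids may change retention.

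Stock volume will be (target concentration × sample volume − amount present) / (stock concentration − target concentration). Only samples matched in this way will enter the stability comparison.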